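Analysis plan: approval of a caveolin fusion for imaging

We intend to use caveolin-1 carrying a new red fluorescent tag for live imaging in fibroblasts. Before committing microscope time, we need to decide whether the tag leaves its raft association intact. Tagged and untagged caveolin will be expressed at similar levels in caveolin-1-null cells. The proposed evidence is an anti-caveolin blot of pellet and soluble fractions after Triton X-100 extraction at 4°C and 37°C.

Approval will require a comparison at an intermediate temperature. If both forms pellet at 4°C and dissolve at 37°C, they could still dissolve at quite different points in between. Acylated reporters in Lotmaria passim show how much can be missed. Wild type and the LpBBS2 mutant agree at both extremes, but at 20°C the reporters mostly pellet in the former and dissolve in the latter, which suggests weaker raft association. We will check whether the tag has a similarly hidden effect.

1. We will extract both lines side by side at 4°C, 20°C and 37°C. Washed cells will be resuspended at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, equilibrated in advance, and held for 10 minutes.
2. We will spin at 1,000 × g for 5 minutes and resuspend each pellet in the same volume. Supernatants will be cleared at 17,000 × g for 10 minutes at their extraction temperature.
3. We will blot equal volumes and divide the pellet signal by the soluble signal, using unsaturated exposures. Cytosolic GFP in each line must remain soluble at every temperature for a run to count.
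4. Caveolin may need a different middle temperature, so the first run will be a pilot. We will lower the temperature if both forms have already dissolved and raise it if neither has begun to.
5. We will then fix that temperature, set the largest acceptable difference in ratio, and repeat the comparison on independent cultures.

A reproducible shift will be reported as altered detergent resistance, and one beyond our margin will send the construct back for redesign. We will release the fusion for imaging if the endpoints agree and the confidence interval for the difference at the intermediate temperature lies within that margin.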